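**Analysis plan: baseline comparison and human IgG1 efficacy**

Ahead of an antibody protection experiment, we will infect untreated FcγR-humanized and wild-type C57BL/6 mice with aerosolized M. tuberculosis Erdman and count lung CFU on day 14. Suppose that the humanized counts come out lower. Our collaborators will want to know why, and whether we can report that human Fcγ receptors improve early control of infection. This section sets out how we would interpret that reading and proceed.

We will report a strain difference without assigning a mechanism. Lower lung burdens at two weeks are a recognized feature of untreated humanized mice given Erdman. The deficit closes by four weeks and is absent at six, but its cause remains unresolved. Human receptor signaling could transiently change the early granulomatous response, and differences between colonies, including microbiota, could also account for it.

The baseline comparison will use eight matched mice per strain, co-housed where possible and exposed in one run. Co-housing reduces environmental differences, but a gap that persists would not prove a receptor effect. We will summarize log10 CFU, its spread and its distance above the detection limit, since low controls can restrict the protection we could measure.

The efficacy design does not depend on the explanation. Humanized mice will receive about 18 CFU, with 50 μg of antibody or isotype control intraperitoneally on study days −1 and 10. Unless baseline counts are sufficiently high and consistent to support day 14, the primary endpoint will be lung CFU on day 21, compared within the humanized strain.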